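Compare a thing only with its absence, and its incidental effects get counted as its intended one. I have been reading two examples.

In flow cytometry, cultured mast cells grab antibodies regardless of specificity, probably through their granules. A control with the antibodies left out cannot show this, so the cells get assigned to other blood lineages. Matched irrelevant antibodies expose the mistake.

Lipid-protein disks that ferry a signal to blood progenitors can raise cell numbers even when empty, for unknown reasons. Against buffer, the cargo collects all the credit. Both controls leave out too much.

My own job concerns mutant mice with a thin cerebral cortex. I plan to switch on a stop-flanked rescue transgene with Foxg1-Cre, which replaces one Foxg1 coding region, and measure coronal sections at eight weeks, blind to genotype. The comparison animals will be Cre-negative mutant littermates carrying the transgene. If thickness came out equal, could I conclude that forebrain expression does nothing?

My control also leaves out too much. The Cre allele is my disk, and it costs a copy of a gene the forebrain needs. Unlike the disks, it might hide a benefit: if it thins the cortex further, I could discard a working rescue. That is only a suspicion in this mutant, but flies offer a precedent. The glial driver repo-GAL4, a lethal insertion in repo, can stretch an already overlong mutant nerve cord by nearly half, perhaps through reduced gene dosage.

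So equality would leave my question open. Rescue has to be measured from mutants with the same driver. I will breed mutants with one Foxg1-Cre copy and no transgene, on the same background, and report their difference from the rescue group with a confidence interval, using wild types to show how much defect remains.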